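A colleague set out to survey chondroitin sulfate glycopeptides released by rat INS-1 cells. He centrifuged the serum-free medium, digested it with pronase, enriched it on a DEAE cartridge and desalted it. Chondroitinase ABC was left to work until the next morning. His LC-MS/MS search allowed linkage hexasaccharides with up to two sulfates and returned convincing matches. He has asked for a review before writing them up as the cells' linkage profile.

The matches may be correct and still represent a minority of the linkage regions. DEAE retains nucleic acids as well as chondroitin sulfate, and neither centrifugation nor omitting serum eliminates them. Because they inhibit chondroitinase ABC, an overnight reaction can leave chiefly octasaccharides. His settings could never have reported those.

He should first reprocess the data, retaining the hexasaccharides and adding serine modifications of 1372.3924, 1452.3492, 1532.3060 and 1612.2628 Da. These cover octasaccharides with zero to three sulfates. Up to three further steps of 379.1115 Da will cover longer remnants.

For the final profile, he should repeat the preparation with a two-hour benzonase digestion after desalting. Suitable conditions are 37 °C and 50 mM Tris-HCl, pH 8.0, plus 2 mM MgCl2 and 1 mM CaCl2. Chondroitinase should be added only once the nuclease has been heat-inactivated and the fragments removed by ultrafiltration.

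How much this helps is not well established across preparations and probably depends on nucleic acid load and enzyme dose. A parallel aliquot without benzonase will show whether the balance of remnant sizes moves.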